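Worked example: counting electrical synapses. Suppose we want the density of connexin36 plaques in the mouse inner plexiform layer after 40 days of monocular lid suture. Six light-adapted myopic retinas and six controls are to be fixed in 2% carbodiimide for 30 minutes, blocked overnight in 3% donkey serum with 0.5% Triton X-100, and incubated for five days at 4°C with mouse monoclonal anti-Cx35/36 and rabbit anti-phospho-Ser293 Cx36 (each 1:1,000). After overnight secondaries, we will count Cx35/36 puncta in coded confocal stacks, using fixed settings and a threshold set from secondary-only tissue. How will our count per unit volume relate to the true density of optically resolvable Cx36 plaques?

Let's imagine our count came out wrong despite clean secondary-only tissue, and work backwards. That control shows autofluorescence and secondary binding, including anti-mouse labeling of endogenous IgG in vessels. It cannot show what the primaries bind, or whether they reach every plaque.

Could the primaries be decorating other connexins or unrelated phosphoproteins? To shift our density appreciably, the wrong targets would have to form bright, plaque-sized spots numbering perhaps a tenth or more of the real ones. Cx36 plaques are very abundant in the inner plexiform layer, and monoclonal Cx35/36 staining there is well characterized, so that is unlikely. Stray phosphoprotein binding is more plausible for the rabbit antibody, but we count in the monoclonal channel, so it adds nothing to our total.

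Could we instead be missing plaques through poor access? We would need a substantial part of the layer to stay unlabeled. However, brief carbodiimide fixation suits connexin staining, and 0.5% Triton with five days of incubation is generous for tissue roughly 200 micrometers thick. The phospho-antibody is also unlikely to block much monoclonal binding, since each plaque offers many copies of the epitope. Serious access problems would show as fading with depth in the stacks we already collect.

That leaves the threshold, which could drop the faintest plaques or merge close neighbors. Plaques too close to separate optically are already outside our target quantity, and most resolvable ones should stand well above background. With fixed settings and coded stacks, we expect only modest errors at the margins, similar in both groups.

So our count per unit volume should be a good approximation of the true density of optically resolvable Cx36 plaques, in both myopic and control retinas, perhaps slightly low for the dimmest ones. We can proceed as planned.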